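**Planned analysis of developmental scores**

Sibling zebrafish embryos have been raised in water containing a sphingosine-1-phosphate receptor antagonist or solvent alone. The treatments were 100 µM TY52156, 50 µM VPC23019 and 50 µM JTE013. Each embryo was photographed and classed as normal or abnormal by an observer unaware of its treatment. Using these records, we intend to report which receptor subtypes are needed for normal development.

Such scores arise from whichever fish receptors a drug actually blocks, which mammalian labels may misidentify. At these doses, limited evidence suggests that TY52156 selects S1pr1, VPC23019 blocks S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 does not counter excess S1pr2. Before interpreting scores, we will therefore inject each receptor's mRNA into separate one-cell embryos and compare defect rates after drug or solvent exposure from 5.5 to 24 hours post fertilization. Only drugs rescuing a single receptor's phenotype will support subtype claims, pending knockout confirmation. Without demonstrated rescue, normal development will be considered uninformative.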